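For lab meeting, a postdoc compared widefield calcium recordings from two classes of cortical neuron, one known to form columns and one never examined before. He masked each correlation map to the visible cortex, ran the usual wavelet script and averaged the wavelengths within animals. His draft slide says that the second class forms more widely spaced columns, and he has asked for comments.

The slide needs a control first. A broadly correlated map becomes a plateau when masked, and its edges can yield a long, believable wavelength with no columns present. Put a uniform map through every animal's own mask and the same script, using a smooth decay with matched noise if the script removes the mean. Within each class, compare real and uniform estimates with a paired test. Call the class difference spacing only if both classes depart from these nulls and show repeating patches. A match leaves spacing unestablished, although columns could still exist.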